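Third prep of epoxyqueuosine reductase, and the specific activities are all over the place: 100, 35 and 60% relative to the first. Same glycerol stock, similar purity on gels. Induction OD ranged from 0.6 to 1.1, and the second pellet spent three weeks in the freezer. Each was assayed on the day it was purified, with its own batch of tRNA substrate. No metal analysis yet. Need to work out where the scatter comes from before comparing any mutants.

My best bet is variable cofactor loading, but rule out the tRNA first, because each enzyme had its own substrate batch. Assay all three preps in triplicate on one day with one tRNA pool and fresh reductant, using initial rates at two enzyme concentrations.

- If the activities converge, the substrate or assay day was responsible. Make one large tRNA batch from a queG deletion strain, refold it consistently and measure its epoxyqueuosine by LC-MS, since A260 counts all RNA. Testing leftover batches against one enzyme will confirm this.

- If the ranking persists, measure cobalt and iron. Assuming this is QueG, expect one cobalamin and eight irons per monomer. Low cobalt calls for hydroxocobalamin with btu coexpression, and low iron for anoxic cluster reconstitution.

- If the metals match but the activities differ, suspect oxygen damage or protein quantification. Compare UV-visible spectra and remeasure concentrations together.

The preps have now aged unequally, so treat a selective drop in the oldest cautiously. Three preps cannot separate induction OD from freezer time, so simply standardize both, inducing at 0.6 to 0.7 and storing flash-frozen pellets airtight at -80 °C.

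Before comparing mutants, aim for three wild-type preps agreeing within about 20%. Then purify wild type alongside each set and include a single-use reference aliquot in every assay.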